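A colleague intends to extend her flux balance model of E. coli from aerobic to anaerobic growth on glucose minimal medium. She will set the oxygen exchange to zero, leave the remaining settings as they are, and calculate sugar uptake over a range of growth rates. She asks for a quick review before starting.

Test the ATP maintenance values on one fast anaerobic culture first. With oxygen closed and measured growth and succinate secretion fixed, the model's minimum glucose uptake should match the observed rate.

In NCM3722 derivatives modelled with iML1515, fitted maintenance climbs to some 70 mmol/gDW/h aerobically but holds at about 20 anaerobically, almost regardless of growth rate. Inherited values can thus demand too much sugar, although not every lab finds the same gap.

Keep them for that condition if they match within error. Otherwise, refit to several anaerobic growth rates, freeing both slope and intercept.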